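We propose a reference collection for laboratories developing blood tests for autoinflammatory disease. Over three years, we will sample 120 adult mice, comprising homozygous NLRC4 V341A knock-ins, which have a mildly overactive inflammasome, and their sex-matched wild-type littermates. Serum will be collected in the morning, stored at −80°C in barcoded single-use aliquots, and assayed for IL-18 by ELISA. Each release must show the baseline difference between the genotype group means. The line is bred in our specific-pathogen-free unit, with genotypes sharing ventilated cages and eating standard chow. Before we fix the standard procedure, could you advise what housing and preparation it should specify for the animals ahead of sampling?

Ordinary baseline serum collection works when the analyte is present without stimulation, is reasonably stable, and is compared between animals sharing an environment. IL-18 fits well. Its precursor and NLRC4 are both constitutively expressed in intestinal epithelium, so an overactive allele should raise circulating levels without priming. Challenging the mice would change what we mean by baseline.

We might wonder whether sharing cages could erase the difference, as it can for phenotypes carried by the microbiota. Here, though, the cause is a sensor inside the mouse's own cells, and a wild-type cagemate cannot acquire it. Gut organisms can shift IL-18, and our flora may drift over three years, but co-housed littermates experience that drift together. Separating them would only confound genotype with cage. We also need a difference between group means, so some overlap between individuals is tolerable.

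Fasting would matter if we were measuring insulin or triglycerides, but we have no good reason to think this difference depends on meal timing, and withdrawing food adds a stress of its own. Morning collection already limits circadian variation, while sex matching covers another obvious source. Brief handling is unlikely to rival a sustained genetic elevation.

As for the samples, IL-18 binding protein can affect what an ELISA detects, but that gives us no reason to prepare the animals differently. Single-use aliquots at −80°C already deal with freeze-thaw damage and should keep well over this period.

We should specify the existing conditions: sex-matched littermates of both genotypes sharing ventilated cages in the specific-pathogen-free unit, with standard chow and water freely available, sampled in the morning. No special preparation is needed. We can be fairly confident that the knock-ins will show the higher mean IL-18 under this procedure.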